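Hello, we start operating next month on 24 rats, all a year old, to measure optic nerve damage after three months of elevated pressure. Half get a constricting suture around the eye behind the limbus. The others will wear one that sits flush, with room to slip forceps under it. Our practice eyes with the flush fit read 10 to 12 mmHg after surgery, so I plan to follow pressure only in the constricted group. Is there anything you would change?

Yes, loosen those controls. Flush loops can double pressure within three to five weeks, even in grown eyes, hiding part of your effect. Neither forceps clearance nor normal postoperative readings rules this out.

Leave visible gaps between thread and conjunctiva, rechecking after the last throw. Measure every rat weekly, awake, at a consistent time. Decide now to accept only shams with at least 80% of readings below 20 mmHg, report exclusions, and allow spares. Evidence on gap size is lacking, so photograph pilot loops and copy those still normotensive after at least five weeks.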